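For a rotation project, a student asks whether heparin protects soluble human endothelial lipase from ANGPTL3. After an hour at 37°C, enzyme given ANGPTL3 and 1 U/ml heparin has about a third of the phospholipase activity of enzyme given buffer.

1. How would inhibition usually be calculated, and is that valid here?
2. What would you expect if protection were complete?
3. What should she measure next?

1. The usual calculation uses the buffer control, but that blames ANGPTL3 for any decay caused by heparin.
2. You could see this very result. Heparin can reduce the enzyme's half-life from about 25 minutes to about 15, leaving roughly a third of control activity after an hour.
3. Those estimates rest on little evidence, so she should measure enzyme incubated with heparin alone for the same hour. Inhibition is then 1 − (activity with both additives / activity with heparin alone). A value near zero indicates protection, provided ANGPTL3 inhibits without heparin.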